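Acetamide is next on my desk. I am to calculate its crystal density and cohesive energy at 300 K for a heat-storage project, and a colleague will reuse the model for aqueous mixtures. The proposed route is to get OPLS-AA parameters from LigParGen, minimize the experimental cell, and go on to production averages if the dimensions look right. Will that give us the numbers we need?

These numbers come from averaging the volume and energy of whatever occupies the box. The software will produce them whether or not the molecules remain a crystal, and minimization only finds a nearby energy minimum.

Urea shows why that matters. Its LigParGen parameters amount to a different force field from tabulated OPLS-AA and give overly dense solutions. Its crystal can also go amorphous while the minimized cell and cohesive energy look respectable. Support for that collapse stops at one example, inspected visually, and I can't assume it carries over to acetamide. LigParGen remains a reasonable candidate here.

I'll run the experimental crystal with generated and tabulated parameters for about 10 ns each, at 300 K and 1 atm, with the axes free to scale separately. Above all, I'll look for preserved packing, along with cell lengths fluctuating near experiment. If neither passes, I'll recheck my setup and try another force field. Survivors get compared with measured solution density and diffusion, and I'll hand on only a model that works in both phases.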